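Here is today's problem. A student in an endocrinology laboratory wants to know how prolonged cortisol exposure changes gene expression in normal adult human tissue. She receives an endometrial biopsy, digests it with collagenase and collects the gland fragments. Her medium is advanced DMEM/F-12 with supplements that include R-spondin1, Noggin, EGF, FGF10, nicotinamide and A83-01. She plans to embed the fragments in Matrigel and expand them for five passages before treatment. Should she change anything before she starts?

You may remember that a rather similar medium is used for adult human adrenal cortex, and that Matrigel is a poor choice there. Those cells have limited ability to divide, and they make organoids by coming together. A gel probably gets in their way. They grow adherently, most are lost at passaging, and so we culture them floating and use them by passage three.

Now look at what is in her tube. She has endometrial glands. That is an epithelium with progenitors that can proliferate and build an organoid right where they are embedded, and the matrix supports them as they do it. Adding cortisol later does not change the kind of cell she is growing.

So she should proceed as planned. She suspends the fragments in cold Matrigel, pipettes small domes, lets them set at 37°C and covers them with medium. She feeds every two or three days and splits about every seven to ten days. Five passages is a routine goal for this tissue, and then she can compare cortisol with vehicle.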